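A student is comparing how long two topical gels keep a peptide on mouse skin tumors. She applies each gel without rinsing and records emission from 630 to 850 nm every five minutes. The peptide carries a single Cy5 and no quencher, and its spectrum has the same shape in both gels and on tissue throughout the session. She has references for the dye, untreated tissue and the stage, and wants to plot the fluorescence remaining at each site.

Unmix with one Cy5 spectrum alongside the tissue and stage references.

**1. When would a second dye spectrum be needed?**
It is needed when a quenched probe stays on tissue and its intact form glows with a different spectrum from its activated form. That glow can pass for activation.

**2. Does that apply to her peptide?**
No. It has no quencher and only one spectral shape, so a duplicate component would only destabilize the fit.

**3. How does she get her curves?**
She fits nonnegative weights, sums the dye component over each site, subtracts its pre-application value, and plots the result per treated area against time.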